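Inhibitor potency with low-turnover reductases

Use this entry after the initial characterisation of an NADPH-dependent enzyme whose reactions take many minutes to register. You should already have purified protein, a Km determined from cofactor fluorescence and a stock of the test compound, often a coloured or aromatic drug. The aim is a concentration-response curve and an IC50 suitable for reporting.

1. Test whether the compound dims NADPH, and compare inhibited slopes with enzyme-free blanks at matching doses. A sound Km cannot guarantee that these will be distinguishable.
2. Switch to product measurement unless reactions clearly outpace blanks. Otherwise subtraction can produce negative or inflated activities. Recalibration only changes their scale, and raising enzyme towards the IC50 distorts potency.
3. Verify that a single product accumulates linearly, so that one endpoint represents a rate.
4. Incubate triplicates with substrate just under Km, including solvent controls to define full activity. Halt them with cold acetonitrile after identical intervals to keep yields comparable.
5. Add internal standard to account for workup losses, then quantify by chromatography and mass spectrometry against authentic product. Check that blanks contain none, since that absence is the method's main advantage.
6. Fit percent activity to 100/[1 + ([I]/IC50)^h], where h sets the curve's steepness.
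7. Record both readouts from the same wells for each new system. The evidence behind this entry covers just one enzyme, substrate and inhibitor, and fluorescence may prove adequate for yours.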